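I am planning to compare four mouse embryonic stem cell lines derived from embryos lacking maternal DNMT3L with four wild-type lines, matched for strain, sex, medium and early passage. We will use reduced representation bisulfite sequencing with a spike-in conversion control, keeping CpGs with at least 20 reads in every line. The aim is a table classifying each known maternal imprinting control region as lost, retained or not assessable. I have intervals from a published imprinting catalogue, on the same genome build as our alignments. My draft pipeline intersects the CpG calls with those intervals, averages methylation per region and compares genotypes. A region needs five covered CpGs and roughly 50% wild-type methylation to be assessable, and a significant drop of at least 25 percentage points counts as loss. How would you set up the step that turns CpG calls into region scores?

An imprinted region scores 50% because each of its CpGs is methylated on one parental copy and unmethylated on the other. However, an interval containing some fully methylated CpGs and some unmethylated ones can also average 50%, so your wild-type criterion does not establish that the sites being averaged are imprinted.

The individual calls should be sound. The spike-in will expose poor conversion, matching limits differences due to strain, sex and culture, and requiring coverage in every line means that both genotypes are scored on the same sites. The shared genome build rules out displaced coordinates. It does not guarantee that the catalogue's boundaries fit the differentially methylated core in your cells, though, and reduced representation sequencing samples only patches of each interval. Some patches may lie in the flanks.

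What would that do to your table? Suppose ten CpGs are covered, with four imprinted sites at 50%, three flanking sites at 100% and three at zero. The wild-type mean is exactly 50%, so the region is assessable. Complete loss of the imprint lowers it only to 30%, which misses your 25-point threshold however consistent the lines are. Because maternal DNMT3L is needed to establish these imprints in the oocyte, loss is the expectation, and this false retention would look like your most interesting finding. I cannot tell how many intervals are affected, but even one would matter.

Looking at individual CpGs would reveal such a mixture, but should the inspection end at the catalogue's edge? If the boundaries may not fit the core, imprinted sites can lie outside them too. With patchy coverage, those might be the only imprinted sites you sequenced. The coordinates cannot tell you how often that happens. The little experimental evidence available suggests that most intervals are adequate, while a few lose much or nearly all of their signal to a gap or flank.

I would plot all covered CpGs inside, between and within about 2 kb of the intervals. Look for runs whose sites are each near 50% in wild type and fall sharply across the mutant replicates, and join or extend intervals as far as those runs continue. Uniform padding would only invite more dilution. Where an interval already mixes imprinted sites with fully methylated or unmethylated ones, score its run of intermediate wild-type sites.

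Use one final set of boundaries for every line and average all eligible CpGs, regardless of significance. Check important revisions against independent allele-specific data, since selecting and scoring in the same lines favours loss. Your five-CpG rule should come last.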